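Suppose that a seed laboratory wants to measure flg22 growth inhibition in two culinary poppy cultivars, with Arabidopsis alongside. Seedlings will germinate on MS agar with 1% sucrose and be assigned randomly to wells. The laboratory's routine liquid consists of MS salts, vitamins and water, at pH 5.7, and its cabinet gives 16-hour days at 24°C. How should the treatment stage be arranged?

Uneven starting size might seem a threat, but random assignment prevents it from systematically favouring a treatment. More interesting is the prospect of different species sharing one medium, since a common environment can let one display a response while muting another's. With flg22, sucrose in the treatment liquid can do this, leaving responsive poppies apparently unaffected while Arabidopsis is stunted.

Such masking requires sugar during treatment, and this liquid has none. The sucrose is confined to the germination agar, where it is acceptable.

The routine liquid is therefore right. After two to five days of germination, move seedlings into 500 µL per well with water or 5 µM flg22. Grow them for five to seven days without replacing the medium, weigh at least eight per treatment, and repeat independently.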